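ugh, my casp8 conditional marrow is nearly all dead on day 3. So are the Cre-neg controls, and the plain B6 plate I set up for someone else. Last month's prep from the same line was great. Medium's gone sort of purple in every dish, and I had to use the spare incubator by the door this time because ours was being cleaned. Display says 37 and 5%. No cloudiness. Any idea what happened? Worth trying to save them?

It's almost certainly a lack of CO2 in the spare incubator. Purple medium means it has gone alkaline, and with the B6 cells dying too, your Casp8 line isn't to blame. The display can read 5% with a drifted sensor, or may just be showing the setpoint.

If they're nearly all dead, I'd start again. Survivors will be stressed and selected, which matters with Casp8, where you may enrich for cells that escaped deletion. If the marrow is irreplaceable, spin down the floaters, return them to their dishes in fresh, equilibrated medium with M-CSF, and move them to a working incubator. Give them 48 hours, but use them only for pilot work.

Before the next prep, I'd do this:

1. Put a cell-free dish of fresh medium in the spare and another in a trusted incubator for a few hours or overnight. If only the spare turns it purple, you have your answer. A CO2 analyser or Fyrite is quicker if you can borrow one.
2. Check the cylinder, regulator, valve and tubing, as a spare may simply have its gas turned off. Then check the door seal and have the sensor calibrated. Frequent opening can add to the problem.
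3. Check the water tray and put a separate thermometer inside. Low humidity concentrates the medium and can throw off some CO2 sensors.
4. If both test dishes stay purple, or the bottle looks wrong, make fresh medium and check the bicarbonate. DMEM with 3.7 g/L runs somewhat alkaline at 5% CO2, though that wouldn't explain a sudden change if you used it last month.

Set up the repeat in your usual incubator once it has been aired after cleaning and has held temperature and CO2 overnight. Look at the medium colour that evening and the next morning, and freeze any spare marrow in 90% serum with 10% DMSO. Put a note on the spare now, and warn whoever is waiting for the B6 cells.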